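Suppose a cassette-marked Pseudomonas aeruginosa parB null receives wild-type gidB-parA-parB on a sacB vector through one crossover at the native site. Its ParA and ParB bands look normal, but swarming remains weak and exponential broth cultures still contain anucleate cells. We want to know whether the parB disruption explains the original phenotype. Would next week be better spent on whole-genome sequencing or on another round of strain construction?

The choice follows from what each strain contains.

The mutant differs from wild type by the disruption and possibly by unknown changes elsewhere. One crossover adds good genes, but it also adds vector DNA and a duplication while retaining the cassette. A defect in that integrant could therefore come from either the altered locus or the background.

The blot cannot separate these explanations, because normal abundance does not prove function. Indeed, such an integrant can stay defective in motility and segregation even though restoring the locus corrects both. That failure is a lone, unquantified observation, and its mechanism is unsettled.

A second crossover that retains the wild-type allele removes every local difference while keeping the background. Comparing this revertant with wild type therefore tests the background directly, whereas genome sequencing would only list candidates.

Spend the week on construction. Select on sucrose, confirm the locus by PCR and sequencing, and score swarming and anucleate cells in all four strains under matched conditions. Attribute the phenotype to the disruption if the revertant recovers, and sequence the genome if it does not.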